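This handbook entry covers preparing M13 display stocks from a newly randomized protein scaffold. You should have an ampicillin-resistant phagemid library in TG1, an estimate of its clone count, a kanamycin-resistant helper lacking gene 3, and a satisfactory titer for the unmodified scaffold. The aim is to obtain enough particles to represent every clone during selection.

1. Pilot superinfection with the actual library, because it can yield orders of magnitude less than the scaffold. If it yields well, continue conventionally.
2. Otherwise, prepare electrocompetent DH5alpha containing helper DNA. This is the essential change. F-negative cells cannot be reinfected by harmful phagemids, a suspected but unproven cause of poor yields.
3. Isolate the plasmid pool from helper-free TG1 and electroporate those DH5alpha cells. Obtain three transformants per clone for roughly 95% coverage of an even pool. Very large libraries may bottleneck here.
4. Following recovery, incubate overnight in a non-baffled flask at 32°C, which favors yield. Maintain both plasmids with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Assay cleared supernatant on TG1, because infection needs pili. Ampicillin-resistant units should reach 10^10 to 10^11 per mL and outnumber kanamycin-resistant units more than 1,000-fold.
6. Sequence the input DNA and packaged pool, since titer cannot reveal missing clones.
7. Pan buffered, blocked supernatant, using a volume equal to desired copies × clones / titer.
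8. Recover the output in TG1 and repeat from step 3, so production always occurs without pili.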